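Measures meant to abolish an activity often only reduce it. A plant hormone receptor redesigned to recognise another chemical still answers weakly to plenty of the old hormone, probably through retained affinity. Two supposedly separate switches then interfere.

Similarly, the shortened yeast gene switch GALL seems too weak to cause premature expression. In the usual pre-induction sugar it leaks more than the full-length version, probably because it has lost part of its repression machinery.

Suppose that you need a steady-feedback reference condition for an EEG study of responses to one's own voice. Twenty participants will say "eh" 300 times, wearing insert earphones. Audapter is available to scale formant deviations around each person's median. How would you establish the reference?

The obvious choice, gain 0, matches those cases in pattern, though not in mechanism.

| Case | Presumed off | Remainder |
|---|---|---|
| Receptor | Old response | Cross-talk |
| Yeast | Uninduced gene | Early expression |
| Speech | Heard deviation | Formant scatter |

Any brain response to that scatter would raise your baseline, and could be misread as unrelated to heard variation.

One Audapter implementation leaves about half the measured deviation at gain 0, probably owing to tracking and filtering errors. Accurate magnification is no reassurance. Pilot gains 0 and 1 while recording microphone and earphones, and extract formants with an independent offline tracker in the window relevant to your EEG measure. For each person, divide mean heard distance from the median by mean produced distance, in cents. Gain 1 should give about 1. Report the ratio at gain 0, and treat the reference as partially attenuated unless the audio shows otherwise.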